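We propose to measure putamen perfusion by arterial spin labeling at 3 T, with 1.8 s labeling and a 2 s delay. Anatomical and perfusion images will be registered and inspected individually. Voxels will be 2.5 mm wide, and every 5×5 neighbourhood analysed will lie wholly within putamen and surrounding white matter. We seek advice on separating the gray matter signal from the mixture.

Review: Misaligned tissue maps are the obvious concern, but individual inspection covers that.

Separating a mixture requires a list of its ingredients, and an unlisted one that carries signal inflates the others. In cortex and choroid plexus, labeled water in cerebrospinal fluid (CSF) does this, raising two-tissue estimates by roughly 10% and 30%. However, the fluid has to be present in the voxels being fitted, and these neighbourhoods contain only tissue.

I recommend the ordinary regression. Bring gray and white matter fractions into perfusion space, solve for the two signals by least squares in each neighbourhood, and quantify perfusion from the gray matter coefficient. A CSF column would have nothing to estimate.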